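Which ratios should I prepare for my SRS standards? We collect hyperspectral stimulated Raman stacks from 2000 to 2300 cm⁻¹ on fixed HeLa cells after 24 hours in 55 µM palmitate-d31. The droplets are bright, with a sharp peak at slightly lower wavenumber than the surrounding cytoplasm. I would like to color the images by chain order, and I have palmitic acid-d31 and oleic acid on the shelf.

That sharp, downshifted peak suggests ordered chains, and your two acids are unlikely to reproduce it however you proportion them. Plenty of oleic acid gives a fluid band, while less gives patchy spots, probably through incomplete mixing. Using SRS changes neither problem.

Buy the phospholipids DPPC-d62 and DOPC. Combine them in chloroform at x = DOPC/DPPC-d62 from 0 to 8 in half steps, dry them on calcium fluoride, and check about ten positions per spot for agreement. Use your cell acquisition settings, because spectral resolution affects the width.

Remove slopes, normalize, and build a smooth reference y(x). Fit sufficiently bright pixels to αy(x) + βb + γν + δ, where b is measured background, ν is wavenumber, and α and β are nonnegative. Color by x, with low values meaning greater order.

Your droplets should resemble almost pure DPPC-d62. Flag any peaking below it as out of range. For your instrument, confirm the match by overlaying the standards on droplets from cells fed palmitate with and without arachidonate.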